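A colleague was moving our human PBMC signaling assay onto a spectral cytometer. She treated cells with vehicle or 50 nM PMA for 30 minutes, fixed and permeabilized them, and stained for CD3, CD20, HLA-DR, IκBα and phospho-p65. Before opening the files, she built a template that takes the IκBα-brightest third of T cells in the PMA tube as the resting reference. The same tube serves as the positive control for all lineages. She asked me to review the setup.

The resting reference has to change. At this dose and time, PMA activates NF-κB in essentially all T cells and B cells, so the brightest third is just the upper end of an activated population. Measuring against it would understate the response and create false nonresponders. Leaving out ionomycin limits cytokine production, but protein kinase C can still activate IκB kinase, whichever instrument reads the cells.

I would revise the template in three ways.

1. Use each lineage in the same donor's vehicle tube as its resting reference.
2. Report changes in median fluorescence, expecting the entire lymphocyte peak to fall in IκBα and rise in phospho-p65. Some overlap with vehicle is compatible with every cell responding.
3. Add a 30-minute tube with 100 ng/mL ultrapure LPS for monocytes, which show no robust PMA response under these conditions.

These expectations rest on limited work with cells cultured overnight, so she should pilot the shift sizes on the new cytometer. If many T cells stay put, she should check the PMA stock, temperature and fixation first.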